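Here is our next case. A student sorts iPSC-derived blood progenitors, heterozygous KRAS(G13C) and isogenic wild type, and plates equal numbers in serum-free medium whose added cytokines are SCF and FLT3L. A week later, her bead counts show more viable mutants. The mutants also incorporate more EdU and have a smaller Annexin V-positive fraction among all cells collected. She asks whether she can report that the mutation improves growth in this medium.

Think about when such a comparison gets us into trouble. When IL-3 is present, these mutants can yield fewer cells than wild type, although they do better under lean stimulation. People then mistake the outcome in one cocktail for a fixed property of the mutation. Or they find raised BCL-xL in the survivors and assume that the whole population survived better.

Now read her recipe. It contains SCF and FLT3L, so there is no IL-3 to reverse anything. Her claim concerns that medium, and she has measured cell number, cycling and death directly. The straightforward reading is right, and she needs no additional cytokine panel to make it.

She proceeds as usual. For each well, she takes viable events times beads added, divided by bead events. She divides the mutant yield by the wild-type yield and reports that ratio with the medium named. Labs have had mixed results with these comparisons, so she checks that it repeats across independent differentiations and shows the spread. If it does, her answer is yes.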